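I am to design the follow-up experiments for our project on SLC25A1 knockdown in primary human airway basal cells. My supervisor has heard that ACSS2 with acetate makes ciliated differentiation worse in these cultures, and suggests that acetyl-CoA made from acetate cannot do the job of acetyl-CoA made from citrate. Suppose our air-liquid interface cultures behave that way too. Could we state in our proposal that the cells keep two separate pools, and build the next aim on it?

I can state the effect, but I can offer separate pools only as a hypothesis. ACSS2 plus acetate does push ciliation below the level of the knockdown, even though ACSS2 lifts total acetyl-CoA in basal cells. Distinct supplies from ACSS2 and ACLY would fit that. So would harm from overexpressing ACSS2, and neither is established. The failure doesn't exclude an acetyl-CoA mechanism either.

I need an aim that stands whichever explanation holds, so these are my steps.

1. I will make scramble and knockdown cultures from the same donors.

2. I will express SLC13A5 in knockdown cells and grow them with and without added citrate. The transporter is necessary because basal cells make hardly any of their own. I will verify that citrate inside the cells goes up.

3. At about three weeks, I will measure ciliated area and FOXJ1 mRNA. I expect some of the loss to be recovered with transporter and citrate together, and nothing from the transporter by itself. I won't count an acetyl-CoA increase as recovery.

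4. To connect the defect to transport, I will re-express wild-type SLC25A1 or transport-dead R282H at similar protein levels. Only the wild type rescues.

5. Before interpreting the acetate result, I will give ACSS2 or empty vector to both scramble and knockdown cells, keeping viral load and acetate equal, and score differentiation. If the scramble cells suffer too, I will reduce the ACSS2 dose and conclude nothing about pools. If they are spared, the idea stays plausible but still needs direct evidence.

The knockdown also lowers H3K27 acetylation and accessibility at FOXJ1. I will describe that as a likely route to the fate change, still awaiting proof.

The proposal will say, "ACSS2 plus acetate worsens the defect, possibly because the two sources of acetyl-CoA are not interchangeable." I will build the aim on SLC13A5 plus citrate.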